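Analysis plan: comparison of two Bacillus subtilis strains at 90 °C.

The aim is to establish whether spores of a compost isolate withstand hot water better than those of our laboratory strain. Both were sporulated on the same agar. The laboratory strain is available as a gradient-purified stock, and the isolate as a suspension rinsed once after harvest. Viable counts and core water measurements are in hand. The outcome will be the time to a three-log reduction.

Both strains will be purified identically before comparison. Lightly washed spores, particularly from agar, die more slowly in wet heat than purified ones even at equal core water, so the existing stocks could show a false strain difference.

At least two independent harvests per strain will each be split into once-rinsed and gradient-purified fractions, matched for count, storage and preheating. We will plot the log10 surviving fraction against time and read where it reaches −3. Strains will be compared only at equal purity, and each reported time will apply only to that preparation.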